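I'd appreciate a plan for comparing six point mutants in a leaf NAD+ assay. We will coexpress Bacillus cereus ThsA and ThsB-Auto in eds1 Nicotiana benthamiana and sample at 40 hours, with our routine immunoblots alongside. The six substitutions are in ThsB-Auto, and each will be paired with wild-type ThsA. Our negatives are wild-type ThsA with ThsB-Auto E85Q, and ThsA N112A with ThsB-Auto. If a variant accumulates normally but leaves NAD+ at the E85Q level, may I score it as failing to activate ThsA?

A hurried analysis of this assay gets the baseline wrong when the negative control has a mutation in ThsA's signal-binding pocket. In these leaves, mutants such as R371A consume more NAD+ than unstimulated wild type without any ThsB, so real activation looks too small beside them.

That problem is absent from your design. Your six substitutions are in the signal producer, and every ThsA you use has its native pocket. Nothing has been changed there that could free the NADase or admit a new plant ligand. Your E85Q pairing already includes the mild NAD+ decrease that wild-type ThsA causes by itself, making it the right baseline.

Infiltrate each partner at OD600 0.40, with p19 at 0.05, and put the parental ThsB-Auto pairing and your two negatives on the same plants as the variants. Collect equal leaf areas at 40 hours and express NAD+ relative to the E85Q pairing across your usual replicates. Score variants that lower it as activating ThsA, and score normally accumulating variants that match E85Q as giving no detectable activation.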